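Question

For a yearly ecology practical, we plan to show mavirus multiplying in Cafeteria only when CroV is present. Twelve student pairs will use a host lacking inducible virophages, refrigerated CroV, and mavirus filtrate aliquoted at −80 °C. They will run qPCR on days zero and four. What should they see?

Best answer

Everyone's result rests on an activity surviving a customary temperature step, and such steps can spare the material while disabling it. Antibacterial digests of the milk protein lactoferrin can lose much of their potency when heated, probably because sensitive components unfold or clump.

Here, students will probably detect the added DNA but see no increase, wrongly concluding that CroV doesn't support mavirus. Free particles reportedly lose infectivity on freezing, though this is poorly documented.

Freeze carrier cells instead. Give fresh, CroV-free filtrate a week to integrate into your host, then clone, screen and cryopreserve positives. Before each course, induce a thawed clone with CroV, amplify once at low dose, and filter twice. Keep that harvest at 4 °C and hand it out within two weeks.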